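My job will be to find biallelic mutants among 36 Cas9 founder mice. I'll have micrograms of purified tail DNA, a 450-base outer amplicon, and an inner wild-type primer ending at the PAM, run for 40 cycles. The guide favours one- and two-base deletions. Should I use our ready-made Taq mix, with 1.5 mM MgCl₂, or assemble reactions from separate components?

The usual fear is a false blank from scarce DNA, but I'll have plenty. What bothers me is expecting a minor defect to stop copying completely, when even feeble copying accumulates. A Toxoplasma strain that needs uracil supplements can still multiply in immunodeficient mice, probably on traces from the host. My mismatched primer could scrape by too, giving bands that make me reject the founders I want.

I'll assemble the reactions, because small indels can amplify at 1.5 mM MgCl₂ and I need freedom to go lower. Hotter annealing in ordinary mix works for some labs, though not all, so I'll check a gradient too. Using wild type and known one-base mutants, I'll test 0.75–1.5 mM at 200 µM dNTPs, with close steps through 0.8–1.0 mM. I'll screen just above where wild type fails, once three repeats show it amplifying with the mutants blank.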